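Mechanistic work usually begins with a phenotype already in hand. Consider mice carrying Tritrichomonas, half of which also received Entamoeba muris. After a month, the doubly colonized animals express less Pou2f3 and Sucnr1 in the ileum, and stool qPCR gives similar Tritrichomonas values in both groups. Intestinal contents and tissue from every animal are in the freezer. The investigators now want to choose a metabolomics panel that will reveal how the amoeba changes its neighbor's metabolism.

Choosing a panel presumes that equally abundant protists are behaving differently. Stool cannot establish this, because fecal copies can hold steady while the cecal population shrinks, and it is cecal burden that tracks ileal tuft transcripts. Metabolomics might then describe nothing more than a smaller population.

The first task is therefore to thaw about 150 mg of cecal contents per mouse, extract DNA with bead-beating, and quantify Tritrichomonas ribosomal DNA against an amplicon standard. Plot each transcript against cecal copies, and fit expression against burden, group and sex.

If co-colonized animals sit lower along a shared line, burden is a sufficient working explanation, and the follow-up should ask why the population fell. If they express less at comparable burdens, a search for altered metabolism or immune suppression has a basis.

Two apparent shortcuts should be avoided. Ileal contents amplify unreliably, and cecal succinate can remain high even when the response weakens. The supporting evidence is correlational and limited to one mouse strain, so plot fecal copies too and confirm which measure follows expression.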